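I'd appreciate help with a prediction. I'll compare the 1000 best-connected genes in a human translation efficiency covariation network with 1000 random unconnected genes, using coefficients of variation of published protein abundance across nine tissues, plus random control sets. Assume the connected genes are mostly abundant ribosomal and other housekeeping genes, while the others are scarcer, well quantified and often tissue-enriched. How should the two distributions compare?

The published values have passed through extraction, digestion, detection and normalisation, each of which could add variation unrelated to tissue biology. Detection is the most obvious concern, because scarce proteins give noisier signals and may drop out, inflating their coefficients of variation. Here, however, the scarcer proteins are well quantified. As a rough illustration, a protein five times higher in one tissue than in the other eight has a coefficient of about 0.9, and adding 20% independent measurement noise barely changes it. Noise would have to approach the biological spread to explain the contrast, which is unlikely.

Extraction and normalisation can also affect the groups differently. Fibrous tissues release protein less readily, and scaling to total protein depresses everything else where a few proteins dominate, as in muscle. Together with real differences in ribosome content, this gives housekeeping proteins some shared variation. Shifts of around twofold, however, produce coefficients of only roughly 0.3 to 0.4, well below those from strong tissue enrichment.

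The connected genes should therefore show a distribution shifted towards lower coefficients of variation, with a lower median and a tighter spread. The unconnected genes should lie higher, with a long upper tail of tissue-enriched proteins and some overlap at the low end. Random sets drawn from all genes should generally fall between them or nearer the unconnected group. This would reflect real uniformity of housekeeping proteins across tissues, although attributing it to connectivity itself would require controls matched for abundance and function.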